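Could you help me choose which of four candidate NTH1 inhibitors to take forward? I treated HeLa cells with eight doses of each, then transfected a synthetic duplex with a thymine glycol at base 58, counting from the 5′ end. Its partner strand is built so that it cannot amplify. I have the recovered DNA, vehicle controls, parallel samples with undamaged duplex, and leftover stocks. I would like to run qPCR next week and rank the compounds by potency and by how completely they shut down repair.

Your ranking depends on seeing the bottom of each dose curve. With a primer ending well before base 58, read-through resembles several percent repair and can blur strong and complete inhibition.

1. Order a primer whose penultimate A sits opposite base 58 and whose 3′ end pairs with base 57, one past the lesion. Covering the damage this way should hold unrepaired DNA back by five or six cycles.
2. Use plain, non-proofreading Taq. Proofreading would cost you all but about one of those cycles.
3. This placement has little evidence across sequences, so try ends opposite bases 59 through 56 on your stocks. Keep the best discriminator that amplifies undamaged DNA well.
4. Run ten touchdown cycles from 64 to 60 °C, then thirty at 60 °C, titrating input between 1 attomole and 1 femtomole.
5. Normalize to a lesion-free amplicon on the same molecule and then to the undamaged samples. Convert with f = 2^(−ΔΔCt), assuming near-perfect doubling, and take background b from the damaged stock.
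6. Fit (f − b)/(1 − b), relative to vehicle, against dose within one passage. Trust only differences that known mixtures show you can resolve.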